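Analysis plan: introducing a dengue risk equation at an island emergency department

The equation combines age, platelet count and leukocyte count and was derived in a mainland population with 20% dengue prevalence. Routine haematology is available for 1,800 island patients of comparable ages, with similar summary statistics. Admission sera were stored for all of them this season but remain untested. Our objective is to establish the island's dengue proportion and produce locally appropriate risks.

Blood counts within cases and non-cases can differ between sites despite similar overall summaries. Prevalence inferred without diagnoses is therefore unreliable, and expectation-maximisation may be more biased than simple averaging.

We will test 400 randomly selected sera, independently of predicted risk, and take the confirmed proportion as π. The equation's intercept will change by ln[π/(1 − π)] − ln(0.20/0.80), with calculations repeated at π's 95% confidence limits. Because benefit is uncertain, cross-validated deviance and calibration plots will compare the original and revised equations. Estimates from untested patients will serve only as sensitivity analyses.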